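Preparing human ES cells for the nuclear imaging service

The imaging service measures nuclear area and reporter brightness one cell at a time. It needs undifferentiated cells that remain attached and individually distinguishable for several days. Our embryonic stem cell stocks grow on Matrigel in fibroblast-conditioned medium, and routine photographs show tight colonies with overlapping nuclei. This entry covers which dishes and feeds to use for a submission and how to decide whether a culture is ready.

1. Use untreated polystyrene, fibroblast-conditioned medium and 10 µM Y-27632 together. This choice matters most. Although the plastic seems unsuitable, cells attach to it in this mixture. Substituting mTeSR or omitting the inhibitor largely prevents attachment, whereas Matrigel preserves colonies at this dose.
2. Trypsinize and plate about 10,000 cells/cm², because crowding encourages clusters.
3. Include Y-27632 at every medium change. Beyond aiding survival, it keeps cells apart by blocking ROCK and weakening myosin II-dependent junctions.
4. Submit on days 2–3 and passage every 3–4 days, ahead of the clustering expected by day 5.
5. Stain a spare dish and a colony control. Divide Oct3/4-positive cells with linear E-cadherin at shared borders by total Oct3/4-positive cells, and look for a value well below the control. A blot cannot replace this, because total E-cadherin may not change.
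6. Verify Nanog, three-germ-layer potential and colony formation on Matrigel without inhibitor, since shape alone does not reveal potency.
7. Validate every new line, because this procedure rests on one laboratory's experience.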